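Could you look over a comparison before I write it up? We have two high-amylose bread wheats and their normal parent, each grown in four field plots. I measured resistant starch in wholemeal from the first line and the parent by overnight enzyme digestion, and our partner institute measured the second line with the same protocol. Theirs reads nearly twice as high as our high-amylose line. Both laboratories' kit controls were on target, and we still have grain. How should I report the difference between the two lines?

Reporting "nearly twice as much" could credit the wheat with a difference made by a reagent. Changing only the pancreatic α-amylase lot can double a wholemeal result, even at equal labelled activity, while kit controls and purified starch hold steady. Your figures do not yet establish which line is higher.

1. Find the lot number on each laboratory's α-amylase bottle. Treat results from different or unknown lots as not directly comparable.
2. Bring the grain to one laboratory and mill it identically. Reserve enough of one lot to assay all four plots of every wheat together, on a dry-weight basis.
3. Include kit controls and stored aliquots of normal and high-amylose reference wholemeals in every run.
4. Repeat the comparison with a second lot over several runs, with both lots in each run and all other reagents unchanged. This matters most for your claim. Flours shift by different amounts, so a clear side-by-side gap can almost vanish with another lot.
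5. For each flour and run, calculate d = ln(second-lot result / first-lot result). The lot factor is exp(mean d), with confidence limits exp(mean d ± t × s/√n). Here s is the standard deviation of d, n is the number of runs, and t has n − 1 degrees of freedom.
6. Use a common correction between those lots only if the factors agree across flours. Otherwise, or if the original lots are gone, rely on the fresh measurements.
7. If the lots disagree, test starch purified from the same grain with both. Agreement for starch alone points to the flour matrix, but starch values cannot replace flour values.

Report each lot's ratio and claim only what both support. A severalfold advantage over the parent is more likely to survive. Evidence for this effect is limited, and it does not tell us how common it is or which lot is accurate.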